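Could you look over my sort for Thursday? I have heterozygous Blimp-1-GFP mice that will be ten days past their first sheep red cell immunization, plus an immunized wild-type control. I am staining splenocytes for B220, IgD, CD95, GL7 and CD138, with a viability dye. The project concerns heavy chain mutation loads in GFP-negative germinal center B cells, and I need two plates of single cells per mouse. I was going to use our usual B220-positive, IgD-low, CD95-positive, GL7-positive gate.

Your usual gate suits this job. Requiring GL7 causes trouble when the target is mutated cells that express Blimp-1, because germinal center cells appear to lose GL7 as they become plasma cells. In that case, one also collects the reporter-bright cells with little or no GL7. You want GFP-negative cells, however, so that fraction lies outside your question, and there is no reason to widen the gate.

1. Select live, single lymphocytes. Doublets can put two different receptors in one well.
2. Gate B220-positive, IgD-low cells, then take those positive for both CD95 and GL7.
3. Display GFP for the same population in your wild-type control. These cells have the appropriate autofluorescence for setting the detection threshold.
4. Collect cells below that threshold from the reporter mice. Leave a small margin so that dim cells do not spill into the sample.
5. Sort one cell per well directly into lysis buffer for PCR. Record index data so that you can trace any odd sequence to its staining, and leave a few wells empty to reveal contamination.
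6. Sort some IgD-high follicular B cells as well. They should be essentially germline, so their apparent mutations estimate your amplification and sequencing error.
7. Amplify and sequence the heavy chain variable regions, then align them to germline genes for your strain. Retain in-frame sequences without premature stops, and assess only bases with quality scores of at least 30.
8. Calculate each cell's percentage mutation load as 100 times its germline mismatches divided by the bases assessed. Report the distribution for each mouse alongside the follicular background.

Keep any germinal center cells that turn out to be unmutated in your analysis, since they are part of the distribution you are measuring. Bear in mind also that mutation alone does not show that a receptor binds sheep red cells.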